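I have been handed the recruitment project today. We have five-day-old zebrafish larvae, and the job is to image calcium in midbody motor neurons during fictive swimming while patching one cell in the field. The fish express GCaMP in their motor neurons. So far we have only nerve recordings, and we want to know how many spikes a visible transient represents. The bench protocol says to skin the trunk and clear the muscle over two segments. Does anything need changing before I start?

Removing muscle is the step I should think about. It would worry me if I were labeling these cells by bathing the trunk in an AM calcium dye. That dye is thought to enter through motor axons in the muscle, so digging could cut its route, and an exposed cord could let it into interneurons. In that case I would peel only the skin and soak the intact muscle for a full hour.

But these motor neurons make their own indicator. Their labeling depends on the transgene, and there is no dye to stray into other cells. My pipette also needs a clear path to the cord, so I will follow the bench protocol.

I will anesthetize, skin and paralyze the larva, clear the two segments, and put the nerve electrode on an undisturbed cleft. After washing out the anesthetic, I will patch and image together. For each event, I will subtract background, calculate ΔF/F = (F − F0)/F0 with resting fluorescence as F0, and plot the peak against spike count.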